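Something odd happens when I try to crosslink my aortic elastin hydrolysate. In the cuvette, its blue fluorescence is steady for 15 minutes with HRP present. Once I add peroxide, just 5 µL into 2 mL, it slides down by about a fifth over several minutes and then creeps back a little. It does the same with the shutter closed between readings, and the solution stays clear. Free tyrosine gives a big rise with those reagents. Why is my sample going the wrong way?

My best bet is that HRP and peroxide are oxidizing fluorophores already in the elastin. Aortic elastin starts out blue fluorescent and has relatively little tyrosine, so losing some of that background could outweigh any new dityrosine. The creep back could be slow dityrosine formation or partial reversal once the peroxide is spent. Your observations rule out dilution, photobleaching and turbidity.

I'd separate the possibilities like this:

- Try two or three peroxide doses, with and without HRP. A drop that needs the enzyme and deepens with dose fits HRP-driven oxidation, while the same drop without it means direct oxidation or, if poorly buffered, a pH shift.
- Follow absorbance from 300 to 500 nm during the reaction. Oxidation products can absorb your light, and peroxide reversibly shifts HRP's heme band from about 403 toward 420 nm. If absorbance at your wavelengths exceeds about 0.1 and tracks the dip, dilute the sample and enzyme.
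- Spike tyrosine in after the dip. A rise means the reagents still work and accessible tyrosine is limiting. If it takes fresh peroxide, that ran out, and if it takes fresh HRP, use smaller peroxide doses.

If the background is being lost, subtracting your starting baseline or a no-peroxide control will read too low. Measure the rise from the bottom of the dip and report the drop separately. Any crosslinking during the dip stays hidden.

Compare emission scans before and after, exciting at 315 nm and looking for a gain near 410 nm. The drop doesn't exclude crosslinking, so check for larger species by SDS-PAGE or size exclusion. If there are none, couple tyramine onto the hydrolysate with EDC/NHS to supply more phenols.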